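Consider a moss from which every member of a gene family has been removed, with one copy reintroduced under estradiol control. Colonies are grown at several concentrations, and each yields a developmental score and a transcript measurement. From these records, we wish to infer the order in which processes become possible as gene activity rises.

Let dose d produce activity A(d), which rises towards a ceiling. Process i appears once A reaches its requirement, at dose dᵢ. Ordering the dᵢ therefore orders the requirements, even if A is nonlinear.

Two processes are distinguishable only when a tested dose falls between their thresholds. In XVE/LexA rescue, all thresholds can lie below 1 nM, with neighbouring ratios near two. Tenfold steps will often merge them. Hence we sample 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Evidence for this window is confined to one construct, so shift it in twofold steps if transitions appear elsewhere.

Next, A(d) differs among lines and may keep climbing to about 1 µM. A claim of saturation or absent rescue thus requires that dose, with 5 nM for comparison. If expression or rescue increases, sample the interval from 1 nM to 1 µM.

Finally, measured transcript is signal plus noise, and noise can dominate near the RT-qPCR detection limit. Each dᵢ must consequently be located by phenotype. Where transcripts are measurable, calculate:

Fraction restored = transgene abundance ÷ summed wild-type abundance of all family members.

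Since the construct sets the ceiling, this fraction can plateau below one.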